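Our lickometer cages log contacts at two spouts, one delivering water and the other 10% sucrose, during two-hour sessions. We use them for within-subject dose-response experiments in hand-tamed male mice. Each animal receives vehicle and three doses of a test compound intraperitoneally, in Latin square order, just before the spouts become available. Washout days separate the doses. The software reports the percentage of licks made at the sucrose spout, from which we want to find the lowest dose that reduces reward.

1. **Export each spout's counts separately.** The score is 100 × sucrose licks / (sucrose licks + water licks). An unfamiliar injection can increase water drinking even in tame mice, lowering the score with no loss of sucrose licking. A Latin square spreads this disturbance across doses but does not remove it.

2. **Once drinking is stable, collect three or four sessions without injections.** These give each mouse's normal ranges. Check counts against bottle weights, corrected for empty-cage drip, because small errors matter when little water is drunk.

3. **Give a real vehicle injection immediately before a session on every consecutive day up to the first dose.** Book about two weeks for preparation. Scruffing alone does not make the injection familiar. With injections every other day, water drinking can rise each time and look normal in between, whereas daily injections tend to shrink the response within several sessions.

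4. **Let the water spout decide when dosing starts.** Our working rule, which is unvalidated, is three successive injected sessions with water licks and preference inside their normal ranges. Keep going if water stays elevated. Steady sucrose licks, steady totals and normal rest days can all occur in a mouse that still reacts to injection.

5. **Use the closing vehicle sessions as baseline, and keep vehicle represented on every test day.** This matches the injection across comparisons. Continuing vehicle sessions through washout is a sensible precaution against returning to a spaced schedule.

6. **Inspect both spouts before fitting the curve.** A lower score with intact sucrose licking is insufficient evidence of reduced reward. If water licking climbs under all treatments, vehicle included, habituate further and repeat.

7. **Save the vehicle records for this rig.** The supporting evidence is narrow and concerns volumes drunk by male mice. Stress is only the presumed cause, and the benefit of daily spacing may partly reflect accumulated experience.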